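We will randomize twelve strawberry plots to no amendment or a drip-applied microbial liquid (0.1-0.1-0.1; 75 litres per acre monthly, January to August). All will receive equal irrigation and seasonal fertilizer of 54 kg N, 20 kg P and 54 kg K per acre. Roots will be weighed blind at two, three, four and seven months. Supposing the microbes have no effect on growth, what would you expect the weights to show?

An untreated control works for a microbial product provided the liquid carrying the microbes does little on its own, so it is worth checking how much fertilizer yours adds. Eight applications total 600 litres, or roughly 600 kg, per acre. At 0.1%, that supplies about 0.6 kg each of nitrogen, phosphate and potash, equivalent to about 0.26 kg P and 0.5 kg K. Each is around 1% of your seasonal fertilizer.

Drip delivery puts those nutrients near the roots, but each application contains only about 75 g of nitrogen per acre. Even at the early harvests, that is tiny beside the fertilizer and soil supply. You would probably need at least ten times as much to produce a detectable difference in field root weights. The added water is similarly negligible beside irrigation.

If the microbes do nothing, I would expect root weights to rise over the season in both groups, with no consistent treatment difference at two, three, four or seven months beyond ordinary plot variation. The product's nutrients are too dilute to create a convincing false benefit, so your no-amendment control is reasonable as planned.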